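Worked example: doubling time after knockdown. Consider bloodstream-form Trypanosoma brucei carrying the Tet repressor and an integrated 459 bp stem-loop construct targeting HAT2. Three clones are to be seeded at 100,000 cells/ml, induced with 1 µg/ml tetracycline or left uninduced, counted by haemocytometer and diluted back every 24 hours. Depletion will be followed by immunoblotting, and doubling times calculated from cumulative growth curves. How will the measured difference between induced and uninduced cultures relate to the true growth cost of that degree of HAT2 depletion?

Bloodstream forms double roughly every six to seven hours, so 100,000 cells/ml becomes about 1.1 to 1.6 million/ml in a day. Growth usually slows at around 2 million/ml or above. Crowding would preferentially restrain the uninduced cultures and shrink the difference, but punctual daily dilution keeps this small. Even a 10% shortfall in the final count would lengthen a six-hour doubling time by only about 15 minutes.

Induced cultures also experience tetracycline and double-stranded RNA. The dose is about 2 µM, a routine concentration below those that appreciably inhibit trypanosome growth. T. brucei lacks the mammalian interferon and PKR responses to long double-stranded RNA and normally processes such RNA from endogenous repeats. To mimic even a shift from seven to nine hours, these effects would have to cut daily expansion from about elevenfold to sixfold, far more than either is likely to do.

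Leaky hairpin expression could slow the uninduced controls, but this would require appreciable HAT2 loss before induction. That is unlikely across three well-regulated stem-loop clones, and a parental lane on the immunoblot would reveal it.

The measured difference should therefore closely reflect the true growth cost of the depletion achieved. Calculate doubling times from the slopes of log cumulative growth over the interval when the blot shows established knockdown. Including the first day or so, while existing protein is being lost, or any late recovery of HAT2 would dilute the effect.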